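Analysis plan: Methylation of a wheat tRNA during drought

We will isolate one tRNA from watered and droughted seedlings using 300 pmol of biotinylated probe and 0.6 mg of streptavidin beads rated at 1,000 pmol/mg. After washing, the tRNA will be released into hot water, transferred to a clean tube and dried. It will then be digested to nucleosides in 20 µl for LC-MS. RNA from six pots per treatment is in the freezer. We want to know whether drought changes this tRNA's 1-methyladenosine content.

We will keep the customary twofold excess of bead capacity. Spare beads are a concern when the nuclease must work directly on the pellet in a small volume, where they can sharply reduce the product recovered, possibly by hindering digestion. Our tRNA leaves the beads before any enzyme is added. The digest therefore contains no pellet, and there is no reason to trim the bead mass on that account.

Every sample will receive the same RNA input, washes and elution. We will process the treatments together, randomize injection order and include an unrelated probe to assess background capture.

Nucleosides will be quantified against calibration curves with labeled internal standards. For each pot, we will divide the amount of 1-methyladenosine by the amount of guanosine, which adjusts for differences in the quantity of tRNA recovered. Repeat injections will be averaged, leaving the pot as the unit of replication. We will compare log ratios using Welch's t-test and report the fold change under drought with its 95% confidence interval.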